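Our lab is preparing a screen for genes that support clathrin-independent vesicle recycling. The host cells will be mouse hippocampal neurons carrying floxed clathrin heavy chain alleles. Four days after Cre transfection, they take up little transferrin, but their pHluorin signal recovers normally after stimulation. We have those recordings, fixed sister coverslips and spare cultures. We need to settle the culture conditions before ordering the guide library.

Before ordering, establish whether the surviving retrieval runs on leftover clathrin. With about a quarter of the protein remaining, transferrin uptake is largely lost while retrieval can look normal. At about an eighth, expect retrieval to collapse, even at physiological temperature. A screen in the first condition could simply rediscover the clathrin machinery.

1. Extend the depletion until about 90% or more is gone, sampling daily once loss nears 70%. This step matters most, because a few percentage points can change the outcome.

2. Immunostain at every time point. Residual clathrin is the background-subtracted somatic signal in transfected cells divided by that in untransfected neighbors. Choose the endpoint from this ratio, since cultures deplete on different schedules.

3. Measure transferrin uptake and retrieval on matching days. Normalize pHluorin traces as (F − baseline)/(peak − baseline), because depletion shrinks responses to long trains. Report the initial decay slope in percent per second, since nearly flat traces give unreliable time constants.

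4. Plot both readouts against residual clathrin to see where each fails. If retrieval holds throughout, record only that it tolerates the depletion reached.

5. Verify any block. Wild-type clathrin should rescue it, and other endocytic proteins should be unchanged, which supports specificity. External acid should quench the lingering signal, showing that the reporter is still exposed to the bath and has not merely entered slowly acidifying compartments.

If retrieval collapses, redesign the screen, because the day-four cells do not isolate an independent pathway. Remember that deeper depletion also lasts longer, so rescue cannot exclude every indirect effect. These recordings neither resolve ultrafast endocytosis nor identify the failing step.

The thresholds come from somatic staining in one preparation, and other labs' results are mixed. Confirm them with the plot from your own cultures before committing to the library.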